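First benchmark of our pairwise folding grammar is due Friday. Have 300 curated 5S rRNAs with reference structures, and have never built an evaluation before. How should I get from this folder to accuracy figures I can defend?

Score a fixed set of sequence pairs against the references, alongside baselines run on the same inputs. First remove duplicates and anything closely related to your training data. If you trained on 5S, say so or retrain on other families. Then draw up to 150 pairs, using each sequence once, spread across roughly 55–90% identity.

Run your grammar, RNAfold as the single-sequence baseline, and Dynalign or LocARNA as a pairwise competitor. Time five pairs today, and freeze your parameters before the full run.

Convert predictions from alignment columns to ungapped positions before scoring. Report sensitivity (correct pairs over reference pairs), positive predictive value (PPV, correct over predicted) and their harmonic mean, F1. Use exact matches, treat noncanonical reference pairs consistently and report failed runs. Test the scorer on a reference against itself, with and without inserted gaps, expecting 100% both times.

As a control, fold each sequence against itself and compare with your grammar's single-sequence version, if available, trained on the same structures. Unchanged sensitivity with lower PPV means it is overcalling pairs, probably because training on diverged homologs taught it that conservation signals pairing. If sensitivity falls sharply, check the implementation.

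Average within each sequence pair, then across pairs. Bootstrap those pairs 1,000 times for a 95% interval on the F1 difference between methods, resampling whole clusters if many are close relatives.

For Friday, one summary table and a plot of F1 against identity are enough. Limit the claim to 5S, and add tRNA, SRP and RNase P from ArchiveII afterward.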